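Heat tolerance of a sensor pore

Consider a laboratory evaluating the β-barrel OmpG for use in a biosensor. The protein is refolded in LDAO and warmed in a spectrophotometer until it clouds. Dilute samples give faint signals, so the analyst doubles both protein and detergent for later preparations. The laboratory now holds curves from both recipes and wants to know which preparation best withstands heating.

Such curves arise when partly unfolded molecules meet and form particles that scatter light. The midpoint of this irreversible process depends on the mixture and the heating time, and it does not measure equilibrium stability.

Scaling a recipe proportionally seems harmless, but it changes two things whose effects need not cancel. More protein promotes aggregation, while more detergent can delay it, even when micelles already far outnumber barrels. Detergent can win, making the doubled recipe look more heat tolerant.

To separate these influences, make two series from one preparation. In the first, hold LDAO at 1% and span 5 to 25 µM protein. In the second, keep the proportions constant from 2.5 µM in 0.5% to 20 µM in 4%. Confirm folding, scan at one rate, and plot midpoint against protein concentration. The slopes may have opposite signs, so neither series can replace the other. Then compare all preparations at one well-folded, dilute composition and one ramp.

This behavior is documented only narrowly. Helical proteins, bilayers and denaturing detergents may behave differently.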